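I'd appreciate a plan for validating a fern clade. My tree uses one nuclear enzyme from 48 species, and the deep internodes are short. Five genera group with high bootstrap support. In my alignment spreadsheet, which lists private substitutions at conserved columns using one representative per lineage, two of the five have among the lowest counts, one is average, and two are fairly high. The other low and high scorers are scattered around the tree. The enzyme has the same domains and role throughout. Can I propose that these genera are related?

Probably, once the standard checks are done. A deep clade can mislead when it collects the least changed sequences, which remain together by ancestral similarity while faster ones attract each other. Your counts, taken directly from the alignment, show that this group spans the range of divergence and that other slow lineages fall outside it. Sorting by rate would not produce these five genera, so I would validate them in the normal way.

1. Confirm the input. Check voucher identities, look for contamination, and make sure the copies are orthologs. Polyploidy is common in ferns, so examine any species with multiple copies.

2. Review the alignment. Mask ambiguous regions and rebuild the tree to see whether support depends on poorly aligned or largely missing stretches.

3. Compare each sequence's amino acid composition with the mean by chi-square. If any fail, repeat the analysis without them.

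4. Vary the model. Use the best-fitting substitution model with rate variation among sites, then a reasonable alternative, and bootstrap both. If you add a Bayesian analysis, confirm that independent runs converge.

5. Vary the sampling. Drop the longest branches, change the outgroup, and leave out each of the five genera in turn. The remaining members should continue to group.

6. Look for independent agreement in other genes, shared indels, or intron positions. With closely spaced splits, one gene's history may differ from that of the species.

If the clade holds through the model and sampling changes, propose it provisionally, give its support under each analysis, and state whether other evidence agrees. If it dissolves under reasonable alternatives, describe the relationship as unresolved and say which change affected it.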